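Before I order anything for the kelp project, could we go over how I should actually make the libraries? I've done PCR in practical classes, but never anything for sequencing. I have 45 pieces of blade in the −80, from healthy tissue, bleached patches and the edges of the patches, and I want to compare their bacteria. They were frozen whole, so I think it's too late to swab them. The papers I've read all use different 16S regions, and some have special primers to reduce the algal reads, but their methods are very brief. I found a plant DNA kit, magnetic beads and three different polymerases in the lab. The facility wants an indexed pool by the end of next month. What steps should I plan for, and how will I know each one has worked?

Plan on two PCRs, one for 16S and one for indexing, and pilot six samples first. Ask the facility which adapter tails and indexes to order.

Frozen blades are fine. Bead beat equal-sized punches and use the plant kit, including blanks and a mock community. I'd try tailed 799F/1193R primers, after checking that 799F's 3′ end mismatches your kelp's plastid. Proofreading enzymes can remove that mismatch, so use non-proofreading hot-start Taq, or order 799F with a phosphorothioate bond between its last two bases. Run 30 cycles, annealing around 55°C.

Expect a band near 480 bp and clean blanks. If amplification fails, dilute the DNA tenfold, because alginate inhibits PCR. Clean with 0.8× beads, index for eight cycles, confirm a slight size increase, then clean again, quantify by Qubit and pool equally.

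Plastid suppression varies with the primer and enzyme, so sequence the pilot early and count plastid, mitochondrial and bacterial reads separately. If algal reads dominate, try V4 primers with a kelp-matched PNA blocker.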